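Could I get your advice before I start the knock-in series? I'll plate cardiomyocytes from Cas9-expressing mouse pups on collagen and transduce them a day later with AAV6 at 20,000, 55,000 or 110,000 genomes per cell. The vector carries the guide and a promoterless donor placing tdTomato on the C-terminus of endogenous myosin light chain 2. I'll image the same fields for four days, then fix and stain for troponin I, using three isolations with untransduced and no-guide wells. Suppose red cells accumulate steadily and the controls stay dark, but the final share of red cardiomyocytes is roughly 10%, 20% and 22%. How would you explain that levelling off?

For a cell to turn red, the vector has to reach the nucleus, Cas9 has to cut Myl2, and the break has to be repaired from the donor. More virus helps by supplying guide and template, but it does little to change which repair machinery a cell has available. End joining competes for the same breaks, and an indel that destroys the guide site usually takes that allele out of play for good.

Your first 2.75-fold increase in dose doubles the yield, so delivery matters at the low end. The next doubling adds only two percentage points, which could easily be within the variation between isolations. That looks like a curve approaching a ceiling of roughly 20 to 25%.

Could the top dose be killing edited cells and flattening the curve? It would have to remove them preferentially, since equal loss of red and dark cells leaves the percentage unchanged. Hiding a rise to around 40% would mean losing more than half of them, which would be conspicuous in fields you follow daily. Steady accumulation gives little reason to suspect that. Fibroblast growth won't dilute the figure either, because you are scoring troponin I-positive cells. And with a promoterless donor and dark no-guide wells, the red signal is good evidence of cut-dependent targeting.

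So my explanation is that by about 55,000 genomes per cell, vector supply has largely stopped being limiting. The yield is then most likely set by how many cardiomyocytes complete donor-directed repair within your window, before end joining closes off the target. The curve alone doesn't identify the limiting repair step, and since red cells are still accumulating, 22% is a day-four value that may creep higher. I'd run the series as planned and, with those numbers, use 55,000 routinely, which gives nearly the same yield for half the virus.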